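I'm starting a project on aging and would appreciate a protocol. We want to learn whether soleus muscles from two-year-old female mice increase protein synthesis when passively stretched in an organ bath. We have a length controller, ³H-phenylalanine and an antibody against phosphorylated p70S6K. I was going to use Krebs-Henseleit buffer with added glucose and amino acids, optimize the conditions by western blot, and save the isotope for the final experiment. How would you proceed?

A stretched muscle can show strong mTOR signaling with no detectable increase in protein synthesis. This happens in extensor digitorum longus (EDL) from young male mice in Krebs-Henseleit buffer, even with 25 mM glucose and 1× MEM amino acids. In high-glucose DMEM, both responses appear. Whether old female soleus behaves alike is unknown, so bring the isotope in from the start. Optimizing by blot could lead you to blame age for a flat result that depends on the bath.

1. Use high-glucose DMEM at 37 °C with 95% O₂ and 5% CO₂. Replace it every 30 minutes.

2. In several old mice, mount both soleus muscles at resting length. Assign one to stretch and leave the other unstretched in the same medium.

3. Include EDL pairs from young males as positive controls, since their response in DMEM is established.

4. Apply intermittent 15% passive stretch for 90 minutes. Supply ³H-phenylalanine from minute 60 to minute 90, with identical tracer and total phenylalanine in every bath.

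5. Rinse, blot and freeze the muscles. Homogenize them, reserve some lysate for westerns, and precipitate the remaining protein with trichloroacetic acid. Wash out free label, dissolve the pellet, and measure its radioactivity and protein content.

6. Divide radioactivity per milligram of protein by the medium's phenylalanine specific activity and by the labeling time. Compare stretched with resting values within each mouse.

7. Take any Thr389 phosphorylation data from these same DMEM incubations.

If soleus incorporation clearly rises, proceed to the full study. If neither muscle responds, the pilot is inconclusive, and you should check stretch delivery, viability, labeling and sample size. If only EDL responds, the assay works, but a small pilot can miss a soleus response. In that case, check soleus viability and use the observed variation to size a larger paired experiment in DMEM.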